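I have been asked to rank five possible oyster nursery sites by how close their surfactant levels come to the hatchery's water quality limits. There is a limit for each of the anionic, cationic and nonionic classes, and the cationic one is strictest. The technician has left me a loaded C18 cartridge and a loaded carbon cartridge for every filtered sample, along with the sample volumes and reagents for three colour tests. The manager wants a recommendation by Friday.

The ranking will probably hinge on cationics, so I need to protect that number. If I tipped both eluates into one tube, the anionics from C18 would meet the cationics from carbon and probably pair with them, blocking the dye. Even one part anionic to five parts cationic matters, and a severalfold anionic excess can erase the signal. A site rich in detergent could then look safest. Cationics would also push up my cobalt thiocyanate values for nonionics.

So I will elute, dry and redissolve each cartridge's extract on its own, in a measured 4 mL of water. Neither sorbent is perfectly selective, so both extracts get all three tests, with matching cartridge blanks. For each class I will then compute (C₁V₁ + C₂V₂)/V_sample from the extract concentrations and volumes, and divide by the hatchery's limit.

Before calling any site clean, I will add cationic standard to a replicate of each extract. If little shows up, a nondetect cannot clear that site. Extraction may also lose over half the cationics. That estimate has thin support, so I will check it by extracting a mixed standard in salt water.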